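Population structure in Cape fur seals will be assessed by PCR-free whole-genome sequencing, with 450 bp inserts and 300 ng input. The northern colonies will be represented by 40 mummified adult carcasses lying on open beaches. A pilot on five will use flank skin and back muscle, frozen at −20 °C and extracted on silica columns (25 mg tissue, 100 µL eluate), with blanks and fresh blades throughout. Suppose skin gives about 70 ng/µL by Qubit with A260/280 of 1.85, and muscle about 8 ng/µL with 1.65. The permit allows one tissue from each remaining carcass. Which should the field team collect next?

The tissue chosen must supply enough seal DNA, in long enough pieces, to make PCR-free libraries with 450 bp inserts. On mass alone, skin gives about 7 µg per extraction and muscle about 800 ng. Both exceed 300 ng, so the ninefold difference does not decide the matter. The lower A260/280 of muscle also carries little weight, since that ratio is unreliable near 8 ng/µL and there is enough material for a cleanup.

Qubit, however, measures double-stranded DNA from any organism. Skin on an open beach, with its fur and follicles, can carry abundant fungi and bacteria, whose DNA gives an equally good absorbance ratio. Muscle is more sheltered but may have putrefied before drying. Blanks and fresh blades control contamination introduced during handling, and reveal nothing about organisms already in the tissue. Because shotgun reads sample the whole mixture, the richer extract could deliver less seal coverage.

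Fragment length is similarly unmeasured. Pieces of 100 to 200 bp bind silica and register on Qubit, yet cannot provide the intended inserts. Skin may have dried quickly enough to halt nucleases, but has since endured sunlight and repeated wetting. Muscle escaped the light but probably stayed warm and moist for longer beneath the blubber. Freezing prevents little of this, since the damage preceded collection. These histories pull in opposite directions, and there is a real risk that neither tissue suits the library design.

The pilot figures therefore cannot rank the tissues with any confidence, and a wrong choice would be irreversible for 35 carcasses. Collection should wait for two checks on the ten existing extracts: an electrophoretic size profile, and shallow sequencing of PCR-free libraries mapped to a fur seal reference. The team should then take whichever tissue consistently gives more uniquely mapped seal sequence per unit of sequencing at usable insert lengths, regardless of its concentration.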